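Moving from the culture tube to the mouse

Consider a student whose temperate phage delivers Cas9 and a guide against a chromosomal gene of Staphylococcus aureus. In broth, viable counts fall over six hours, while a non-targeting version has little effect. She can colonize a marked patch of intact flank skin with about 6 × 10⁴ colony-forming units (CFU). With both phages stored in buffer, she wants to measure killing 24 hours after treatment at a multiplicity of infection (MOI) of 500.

Her most important decision is how to keep the patch wet. A small dose applied straight from the stock tube dries in about 15 minutes. That may allow DNA injection, but the bacterium must then manufacture Cas9 and guide RNA, and a drying cell probably does this poorly. Even her large excess of phage could leave counts unchanged. She should apply it in hydrogel, as follows.

1. Test the gel. It should be sterile, water-based and free of antimicrobial additives, and it must neither inactivate the phage nor kill the strain.
2. Work out the dose as MOI × CFU. Here, 500 × 6 × 10⁴ gives 3 × 10⁷ particles. Supplying these in 10 µL requires 3 × 10⁹ particles/mL.
3. Fold that stock gently into about 40 µL of gel just before use. Make matching non-targeting and phage-free gels, since moisture alone can alter bacterial growth.
4. Anesthetize the mouse, dispense with a positive-displacement pipette, and coat the whole colonized area.
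5. Leave the coating wet. Let the animal wake alone, away from loose bedding, before returning it to its cage.
6. Time the persistence of moisture in a pilot and compare it with the six hours needed in broth. If evaporation or grooming cuts it short, use more gel or a non-absorbent cover in every group. Recover bacteria from covers when sampling.

The log reduction is the non-targeting group's mean log₁₀ CFU minus the targeting group's, always within one vehicle. When it is near zero, examine hydration before changing the guide or dose.

This practice rests on limited work with freshly colonized mice. Gel may also act by improving retention or contact, and its value for other species or non-replicating particles is untested. Giving both phages in buffer as well shows whether the vehicle matters in a particular system. Naturally moist sites may need no gel.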